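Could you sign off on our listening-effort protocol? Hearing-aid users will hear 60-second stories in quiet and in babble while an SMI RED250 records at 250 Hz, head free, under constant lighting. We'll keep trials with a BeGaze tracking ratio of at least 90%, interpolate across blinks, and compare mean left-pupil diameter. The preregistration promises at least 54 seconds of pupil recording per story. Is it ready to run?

Your 54 seconds comes from a score that the software calculates after deciding which interruptions count as failures. Whenever a score excuses one kind of interruption, anything mistaken for that kind is excused too. If there is no limit on how long an excused interruption may last, an excellent score can sit on top of a largely empty record.

For you, the excused category is blinking. Should a listener lean sideways and the camera lose the left pupil for twenty seconds, that whole stretch may be labelled a blink. You would keep the trial, overstate its recording time, and treat an interpolated line as evidence about effort.

So amend the protocol first. SMI's tracking ratio doesn't count blink-labelled samples as lost, and its blinks apparently have no maximum length. Even at 98%, over a third of one eye's data can be missing. Export the left eye's raw diameters and event labels and, before interpolating, count samples with a positive diameter and no blink label. Divide by 250 to get measured seconds, and apply your 54-second requirement to that figure. As a lenient starting rule, also reject any trial with a blink over 5,000 ms. Then trim 100 ms from each side of the remaining blinks, recount, and report the median and minimum of both measured and usable seconds.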